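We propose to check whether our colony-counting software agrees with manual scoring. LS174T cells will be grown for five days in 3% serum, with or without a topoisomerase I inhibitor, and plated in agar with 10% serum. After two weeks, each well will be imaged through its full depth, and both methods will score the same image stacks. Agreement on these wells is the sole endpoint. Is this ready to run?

Review: Colonies outside the focal plane would ordinarily concern me, but full-depth imaging deals with them. The design does resemble one in which earlier deprivation lingers into a well-fed assay. Five days at 3% can nearly abolish this line's colonies despite 10% in the agar, so a claim of drug-induced gain would need a full-serum control as well.

That distortion matters when one group of cells is measured against another. You are comparing two readings of the same well, and whatever suppresses growth does so for both. Sparse vehicle wells will test for false detections, while survivors supply colonies to count.

Run it as written, and report software minus manual count for each well.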